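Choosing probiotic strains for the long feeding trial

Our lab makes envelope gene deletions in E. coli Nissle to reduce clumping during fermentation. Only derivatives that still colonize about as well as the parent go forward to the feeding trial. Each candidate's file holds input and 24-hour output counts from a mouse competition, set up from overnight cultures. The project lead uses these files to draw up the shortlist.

A competitive index describes a strain in the state in which it was dosed. Some envelope mutants look normal in stationary phase yet are malformed while growing, and an apparently harmless deletion can cost tenfold or more when growing cells are given. Complete these steps before shortlisting.

1. Photograph candidate and parent in both phases, comparing length, width, and branching. Use the dosing culture medium, since medium affects severity. Expression data cannot replace this, because shape can change while expression holds steady.

2. Prepare one mix with both strains stationary and another with both exponential. This is the essential step. Growth in the mouse may not expose a weakness, because cells may pass through bile before they divide. Time harvests from each strain's growth curve to allow for lag, and inspect the actual mixes.

3. Give equal viable doses with identical handling. Calibrate on plates, as odd shapes distort the relation between optical density and live count.

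4. Compute CI = (candidate/parent recovered)/(candidate/parent dosed) for every mouse, using the plated ratio of the mix it received. Compare log(CI) between groups. The ratio of geometric means estimates the effect of phase.

5. Compete the same mixes in broth to detect general growth or handling costs. Measure survival after brief bile exposure in each phase to see whether fragility could explain a gap.

6. Shortlist candidates whose indices are near one in both groups. Where the groups differ, record a phase-dependent defect. Mark older files "stationary-phase inoculum; exponential phase untested" so that nobody reads them as clearance.

This precaution rests on little evidence, and how often masking occurs is unknown. Give priority to candidates whose appearance changes with phase. The extra group matters less if shape and stress tolerance are alike in both phases, or if the trial and its claims cover only stationary-phase doses.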